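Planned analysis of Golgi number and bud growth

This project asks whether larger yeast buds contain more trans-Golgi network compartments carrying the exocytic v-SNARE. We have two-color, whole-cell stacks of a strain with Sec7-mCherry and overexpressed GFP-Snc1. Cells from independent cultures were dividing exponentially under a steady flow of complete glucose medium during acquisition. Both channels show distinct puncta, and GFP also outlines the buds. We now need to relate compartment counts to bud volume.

A hasty count from flattened images would merge puncta at different depths and create false overlap, so we will segment in three dimensions.

The existing reporters are suitable. Snc2 and an integral membrane marker would be called for at low expression in acetate-starved cells, where Snc1 becomes diffuse and peripheral Golgi proteins can detach. These cells were continuously fed and Snc1 is overexpressed, so we will analyze Snc1 and Sec7 as usual.

We will align the channels, subtract background, and outline each mother and bud. Sec7 puncta will be detected with one fixed rule and called Snc1-positive when their GFP exceeds a preset threshold above local background. Puncta that cannot be separated from the bright bud membrane will be reported separately. We will then regress the number of positive puncta per bud on bud volume, using a count model that accounts for culture, and report the effect with its confidence interval. Conclusions will apply to growing cells at this level of reporter expression.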